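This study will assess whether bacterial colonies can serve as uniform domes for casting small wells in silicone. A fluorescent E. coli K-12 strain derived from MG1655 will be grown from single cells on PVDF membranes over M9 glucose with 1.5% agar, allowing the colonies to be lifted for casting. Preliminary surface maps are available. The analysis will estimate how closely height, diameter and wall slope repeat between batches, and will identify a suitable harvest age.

Use a ΔfliC derivative as the production strain, and base all uniformity estimates on it. Although 1.5% agar is ordinarily too firm for swimming, these cells live on the membrane, where flagellar movement remains possible. A motile strain yields misshapen domes that vary between colonies. Extra replication would describe that variation more precisely while leaving the domes just as irregular. The study needs neither motility nor native flagellar architecture, so removing flagellin is acceptable.

**Strain.** Only fliC will be deleted. The phase-variable genes flu and fimA and the other matrix genes will remain, as uniformity does not depend on removing them and their loss might reshape the dome.

**Cultures.** After five hours in LB, cells will be diluted roughly 1:5,000 into M9 containing 0.5% glucose. They will be shaken for 16–22 hours at 37°C, with back-dilution keeping OD600 under 0.6.

**Seeding.** Cells will be collected on sterile 0.45 µm PVDF, with microscopy confirming a dilution that leaves single, widely spaced founders. Membranes will go immediately, face up, onto 35 mm dishes holding 8 mL of agar medium at 37°C.

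**Qualification.** Motile and ΔfliC colonies will be mapped at 24 hours. Radial averaging will be permitted only once footprints are circular and height traces coincide in different directions. The expected improvement rests on images from a single set of conditions, and its size is unknown. Drying the plates or substituting another membrane is an untested remedy. Any change of membrane or medium will trigger a new qualification.

**Measurements.** Dimensions will come from the outer surface, since the oxygen-starved core can be dark and fluorescent volume would understate size. Independent batches will be overlaid, and the spread in height, diameter and local slope will be reported at each harvest age. Ages will be tightly matched because growth becomes linear at about 24–32 hours.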